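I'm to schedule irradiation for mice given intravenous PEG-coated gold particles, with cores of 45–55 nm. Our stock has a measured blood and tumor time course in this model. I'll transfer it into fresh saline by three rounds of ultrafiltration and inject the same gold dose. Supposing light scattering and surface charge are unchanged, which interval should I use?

I'd be carrying a timetable across a processing step, which can go wrong when particles straddle the kidney's filtration limit, around 6–8 nm. With ultrasmall formulations, processing probably strips out the quickest to be excreted, unnoticed by light scattering, so the beam arrives while the blood is still loaded.

That requires some particles small enough to be filtered in the first place. My smallest cores are over five times the limit before counting their coating. A nanometer or two either way can't open or close the renal route.

So this is an ordinary buffer change. I'll take the interval from the stock's existing time course and book the irradiator accordingly.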